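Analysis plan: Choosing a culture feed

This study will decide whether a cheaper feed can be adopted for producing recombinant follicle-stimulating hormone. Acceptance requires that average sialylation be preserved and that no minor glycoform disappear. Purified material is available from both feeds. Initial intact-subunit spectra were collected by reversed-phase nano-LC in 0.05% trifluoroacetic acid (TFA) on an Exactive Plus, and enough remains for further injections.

The feed comparison will use newly acquired spectra, because TFA adducts can imitate glycoforms and push real ones below detection.

We will apply All Ion Fragmentation at 10 eV, which should remove most adducts. We will not rely on in-source dissociation, which can be ineffective even at 100 V. If subunit separation remains adequate, 0.05% difluoroacetic acid (DFA) will also replace TFA outright, since reduced or blended TFA continues to form adducts.

Because the approach has limited validation, we will first verify it on pooled material in triplicate. For strong, medium and weak glycoforms, we will divide satellite intensity by unadducted intensity, using offsets of n × 113.993/z for TFA and n × 96.002/z for DFA (n = 1 to 3, z = charge). Runs with and without activation must show no added sialic acid loss (291.095 Da), which would bias our endpoint.

Both feeds will then be measured identically. Glycoforms will count as present when clean, non-overlapping isotope patterns exceed 10,000 in all three injections. Average sialylation will be the intensity-weighted sialic acid count of their proposed compositions.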